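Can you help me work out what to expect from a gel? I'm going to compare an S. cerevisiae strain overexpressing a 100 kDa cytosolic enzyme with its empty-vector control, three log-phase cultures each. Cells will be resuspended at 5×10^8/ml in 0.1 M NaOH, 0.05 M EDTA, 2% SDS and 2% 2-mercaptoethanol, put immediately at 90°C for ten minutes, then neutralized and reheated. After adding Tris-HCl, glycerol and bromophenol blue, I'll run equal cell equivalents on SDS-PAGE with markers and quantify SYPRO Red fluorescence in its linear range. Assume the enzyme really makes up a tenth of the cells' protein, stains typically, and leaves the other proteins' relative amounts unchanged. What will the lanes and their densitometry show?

The main chemical concern is hot alkali, which can cleave peptide bonds, deamidate side chains and promote cross-linking. A 100 kDa protein offers more cleavage sites than a small one, so substantial damage would reduce its apparent share. However, this mixture is milder than 0.1 M NaOH alone. Mercaptoethanol at 2% is about 0.28 M, with a pKa near 9.6, and it consumes much of the hydroxide, as does EDTA supplied as its usual disodium salt. The working pH is probably roughly 9 to 10. Ten minutes under those conditions should cause little backbone cleavage, and minor side-chain changes barely affect SDS-PAGE mobility. Immediate heating in SDS also inactivates yeast proteases while the alkali and reductant make the wall permeable.

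The remaining reagents could affect separation or staining. Neutralisation leaves salt that can broaden bands at large loading volumes, and SYPRO Red detects the SDS coating on proteins, so excess detergent can add background near the dye front. At roughly 5 pg per cell, however, the extract contains about 2.5 mg/ml protein, and only a few microlitres are needed. These effects should be small and alike in both strains. The dye front, including bromophenol blue, should be excluded from integration.

Both strains should therefore give the usual dense pattern of sharp yeast bands, with a prominent extra band near 100 kDa in all three overexpressing cultures, probably among the strongest in the lane. After subtracting background and the native proteins migrating at that position, it should account for about 10% of the total lane fluorescence. The other bands will keep their proportions to one another, with each making up about 0.9 of its former share of the lane. If total protein per cell is unchanged, they will be about 10% fainter. If the enzyme is made on top of the normal complement, they will match the control and the whole lane will be about 11% brighter.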